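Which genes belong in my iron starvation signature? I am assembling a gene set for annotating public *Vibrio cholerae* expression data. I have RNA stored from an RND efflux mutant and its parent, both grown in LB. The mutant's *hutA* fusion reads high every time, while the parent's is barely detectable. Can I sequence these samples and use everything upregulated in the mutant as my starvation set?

You would probably get an envelope stress signature with the wrong label. Although Fur represses *hutA*, CpxR induces it, and Cpx is active in RND mutants in LB while other Fur targets sit at parental levels. Repeatability and a low baseline cannot tell you which regulator is responsible.

Before sequencing, run RT-qPCR for *hutA*, *irgA*, *tonB1*, *vibF* and the Cpx marker *cpxP*, expressing each as mutant over parent. Then make the same comparison with *cpxR* knocked out on both sides. If the other three Fur targets are flat and the *hutA* gap closes, these samples cannot define starvation. You would need several Fur targets to stay up without CpxR.

Filtering for genes that iron brings back down won't fix it. Iron switches off Cpx in this mutant, just as abolishing vibriobactin synthesis does, so Cpx genes would pass your filter.

For the signature, try about 130 µM dipyridyl for an hour, against a control that also receives equimolar iron. Include a *cpxR* knockout, since chelation can trigger Cpx too.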